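A few cell layers in developing oat grain stay nearly blank when stained with an antibody against the wall polysaccharide xylan. Treat the section with alkali and they light up, probably because you have stripped off acetyl groups that covered it.

Similarly, an HIV envelope protein can be plentiful on cells, yet barely stain with an antibody against its receptor-binding site. A neighbouring sugar chain shields that spot, while antibodies aimed elsewhere bind well. Both stains report only what they can reach.

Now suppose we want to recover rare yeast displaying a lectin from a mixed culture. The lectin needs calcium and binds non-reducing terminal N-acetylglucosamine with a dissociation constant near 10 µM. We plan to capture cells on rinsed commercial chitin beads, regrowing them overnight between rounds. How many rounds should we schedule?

Any estimate assumes that abundant material offers abundant sites, and binding fails when those sites are covered. Our equivalent of the shielded spot is the single suitable end on each chitin chain. Probably too few protrude for a cell to hold several together, so expect no specific capture, round after round.

Partially digest the beads with chitinase first. Unlike alkali on oat, this also makes new sites, by cutting chains. Pilot 0.1–1 mg/mL mixed endo- and exochitinases at pH 6 and 25 °C for 15–240 minutes, an unvalidated starting range, and wash thoroughly. Compare displaying and control yeast on digested and untreated beads, then set the number of rounds from the enrichment you measure.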